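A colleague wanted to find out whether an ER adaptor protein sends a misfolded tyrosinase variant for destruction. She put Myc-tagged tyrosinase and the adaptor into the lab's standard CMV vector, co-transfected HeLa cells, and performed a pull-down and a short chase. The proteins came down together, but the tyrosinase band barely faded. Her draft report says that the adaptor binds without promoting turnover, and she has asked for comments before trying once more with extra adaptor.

Loss of a band in this assay depends on the cell's own ubiquitination and extraction factors, which were not supplied with the plasmids. CMV-driven tyrosinase may exceed their capacity and persist even when bound. Extra adaptor would not relieve that shortage, so her conclusion is premature.

She should reclone tyrosinase behind a moderate promoter such as SFFV U3, leaving the adaptor under CMV. She should then test 50 to 500 ng per well in six-well plates, balancing DNA with empty vector. At each dose, the surviving fraction is the plus-adaptor to minus-adaptor ratio for tyrosinase, divided by that for an unrelated Myc-tagged protein in the same backbone.

If survival declines with expression, overload was hiding degradation. She should adopt the lowest measurable dose on the plateau, titrate the adaptor afterward, and repeat the chase beside a known sensitive substrate. This check matters because saturation is an inference from a different protein pair.

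Her original construct remains useful for pull-downs, although these establish only binding.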